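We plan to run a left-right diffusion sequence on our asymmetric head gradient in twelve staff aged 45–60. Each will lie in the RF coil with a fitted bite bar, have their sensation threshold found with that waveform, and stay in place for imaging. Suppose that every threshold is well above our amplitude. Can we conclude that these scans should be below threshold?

Older volunteers and the face-stimulating axis do recall a known trap, in which a limit is borrowed from different conditions. Left-right thresholds climb with age and footward position, which probably helps explain why bench values can overstate what younger, deeper-lying people tolerate.

That error needs a change of person or placement between testing and use. You have neither, since each volunteer supplies their own threshold and remains on the bite bar. Whatever age and depth contribute is already in the number that you will use. Yes, you could draw that conclusion for these twelve scans. Find each threshold as planned, and go straight on to imaging.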